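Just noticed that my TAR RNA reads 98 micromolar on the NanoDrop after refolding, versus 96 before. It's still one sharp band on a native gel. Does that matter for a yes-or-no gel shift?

No, that doesn't matter. A 2% difference is within normal NanoDrop and pipetting variation, and one sharp native band is what you want after refolding. Call the stock 97 micromolar and go ahead with the gel shift, with an RNA-only lane alongside for comparison.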